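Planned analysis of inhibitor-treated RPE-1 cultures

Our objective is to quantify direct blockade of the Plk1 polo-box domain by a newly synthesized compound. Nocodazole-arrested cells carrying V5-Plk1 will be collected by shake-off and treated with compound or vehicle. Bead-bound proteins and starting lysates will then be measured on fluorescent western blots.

We will score self-primed PBIP1/CENP-U, defining R as its background-corrected phosphorylated band divided by bait, and apparent inhibition as 1 − R(compound) / R(vehicle). Acceptance requires stable input phosphorylation and unchanged recovery on a binding-competent, compound-resistant bait, which exposes indirect losses.

Cdk1-primed partners such as BubR1 could inflate the estimate. Between a third and over half of their signal can disappear indirectly, probably as Cdk1 activity wanes, and adding okadaic acid to nocodazole is no guarantee against this. Since reports differ between laboratories, the analyst must verify both partners' behavior on resistant bait.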